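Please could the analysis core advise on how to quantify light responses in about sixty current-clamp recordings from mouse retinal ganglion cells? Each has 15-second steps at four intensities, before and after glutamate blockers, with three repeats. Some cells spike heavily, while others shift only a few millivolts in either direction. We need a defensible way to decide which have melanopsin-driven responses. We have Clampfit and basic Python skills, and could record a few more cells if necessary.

Use the slow voltage change under blockers as your primary measure, since it works for spiking and non-spiking cells. Load the files with pyABF, remove spikes with a median filter of about 50 to 100 ms, and subtract a five-second prestimulus baseline. Measure the signed mean over the first second, the remaining light period and the five seconds after offset. Report firing rate separately, as depolarization block can hide strong responses.

Average the three repeats and estimate noise from equivalent dark periods. As a working rule, require depolarization above three noise standard deviations at the brightest step, with the same sign in every repeat. Apply that rule to separate dark segments to estimate false positives.

Call a cell putatively melanopsin-driven if it also depolarizes more or sooner with increasing intensity and decays over seconds after offset. Classify the others as hyperpolarizing, unresponsive or ambiguous. Prompt, sustained hyperpolarization that varies little with intensity, sometimes with an offset burst, suggests surviving OFF input, since DNQX-based mixes can leave kainate receptors partly unblocked. Fix the criteria before batch analysis, spot-check in Clampfit, and account for cells sharing a mouse in your statistics.

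That OFF leak doesn't appear in every preparation, so if you record more, test five or so hyperpolarizing or ambiguous cells before and after adding 1 µM ACET to block residual kainate input. A leak should largely disappear, while weak melanopsin responses should survive.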